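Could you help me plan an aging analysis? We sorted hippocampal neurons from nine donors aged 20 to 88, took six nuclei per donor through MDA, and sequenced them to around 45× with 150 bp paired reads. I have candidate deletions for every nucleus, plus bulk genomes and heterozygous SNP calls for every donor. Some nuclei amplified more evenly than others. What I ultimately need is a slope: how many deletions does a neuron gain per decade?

Your slope depends on sound per-cell burdens. Raw counts largely reflect amplification chimeras and coverage. Checking linkage to SNPs helps, but insisting on flawless agreement discards around 30% of real deletions, because mapping and clipping errors disguise occasional deletion reads as reference.

First recover the hidden support. Make a clipped-sequence consensus at each breakpoint, and accept reads with over 70% identity to it if they are clipped within 3 bp or are unclipped with reference mismatches. Include flanking pairs whose inserts exceed the mean by more than three standard deviations.

Next, phase candidates having at least two supporting reads to the allele with more support. **Permit one non-supporting read on that haplotype, but no deletion reads on the opposite one**, at each linked SNP.

Drop candidates if inverted pairs exceed 40% of supporting pairs, if internal heterozygous SNPs average above 10% minor allele fraction, or if bulk shows the deletion or is uninformative.

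Then calibrate every nucleus separately, which controls the extra artifacts you have admitted. Divide the number of candidates with c supporting reads by the number of positions with c phaseable reads to get T(c). Fit T(c) = k1 + k2·exp(−k3(c−2)), keeping parameters nonnegative. The plateau represents real deletions and the exponential represents errors. Retain calls from the smallest cutoff where the summed exponential is under 10% of summed T, counting upward from that cutoff. Omit nuclei that fail to fit or show no decline.

Scale k1 to the whole genome, as only about a quarter can be phased. Regress those burdens on age in decades, with donor as a random effect.

Before reporting, compare recovery of phaseable germline heterozygous deletions allowing zero versus one violation, and repeat for any batch with different depth or chemistry. Neurons offer no clone for unamplified validation, and resequencing their MDA products cannot rule out early chimeras. Evidence for kilobase events is thin, especially with junction homology, so inspect those for lost depth and heterozygosity.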